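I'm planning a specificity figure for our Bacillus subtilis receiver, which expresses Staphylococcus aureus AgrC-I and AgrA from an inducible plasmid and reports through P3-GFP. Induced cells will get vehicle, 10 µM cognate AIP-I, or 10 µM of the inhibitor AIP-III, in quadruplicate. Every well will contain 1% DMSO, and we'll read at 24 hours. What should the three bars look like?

Solvent effects are what most people would query, but equal DMSO throughout takes care of those. The weaker link is the word "inhibitor", which was earned in one organism and is being applied in another. Such labels describe a ligand, a receptor and a cell together, and changing the cell can change how far the response goes, and which way.

Here the label comes from S. aureus, and would lead you to expect AIP-III level with vehicle. Seeing a tall bar instead, you might discard good peptide as contaminated or rebuild a sound strain.

In this receiver, AIP-III alone activates, giving around 70% of the rise produced by AIP-I. Membrane composition is one unproven explanation. Expect a modest AIP-I bar too, perhaps just twice vehicle, because AgrA is active without any peptide.

For the specificity figure, contrast AIP-I with AIP-II, which should fall below vehicle, and show AIP-III with the expectation that it will sit nearer AIP-I. Include uninduced cells to reveal the background. If you reduce the inducer to widen the window, recheck growth and the inhibitor responses. Base any statement about what these peptides do in S. aureus on a reporter in that species.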